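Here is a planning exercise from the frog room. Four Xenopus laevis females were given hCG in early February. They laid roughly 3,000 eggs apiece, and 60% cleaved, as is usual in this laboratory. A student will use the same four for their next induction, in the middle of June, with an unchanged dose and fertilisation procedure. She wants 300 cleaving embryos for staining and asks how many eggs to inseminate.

A hasty answer would see the same frogs being used again, discount their cleavage by a third, and overestimate the requirement at about 770 eggs. That allowance belongs to females re-induced after seven days, when egg numbers hold up but fertilisability may fall. February to June is over four months, so these animals are fully rested. Use the ordinary calculation: 300 divided by 0.60 gives 500 eggs. She should draw them from all four females, keep the clutches separate, and check cleavage early in case she needs to top up.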